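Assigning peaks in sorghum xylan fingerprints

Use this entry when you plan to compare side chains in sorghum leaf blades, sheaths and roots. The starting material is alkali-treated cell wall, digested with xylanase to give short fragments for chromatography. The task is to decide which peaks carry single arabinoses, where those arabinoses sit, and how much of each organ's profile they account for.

1. Prepare three aliquots of each digest. Give one 2 μM GH62, another 2 μM GH51 and the last no enzyme, and leave them for 24 h at 21 °C. Both enzymes are needed because linkage alone does not predict cleavage. One GH62, and possibly others, removes isolated α-1,3-arabinoses but leaves those on consecutive xyloses, whether internal or starting at the non-reducing end. It also leaves arabinose in a fragment whose next xylose towards the reducing end bears 4-O-methylglucuronic acid. At least one GH51 removes these arabinoses.

2. Treat a reference mixture in the same three ways. Use XA3A3X for adjacent arabinoses and XA3XX for an isolated one. Published results are not consistent between labs, so any claim about spacing rests on this control. Measure the loss of each reference separately, as xylotetraose is the product of both.

3. Read the references before the samples. If GH51 clears both and GH62 spares only XA3A3X, start from crowded side chains when interpreting sorghum peaks cleaved only by GH51. Any other pattern means that these digests cannot be used to judge spacing.

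4. Verify each assignment by another route, because susceptibility to an enzyme does not fix a structure. Compare the debranched product with a linear standard to establish backbone length. Locate the branches by tandem mass spectrometry, and turn to NMR if alternatives remain.

5. Follow up branched peaks that neither enzyme moves. They may contain xylose-capped arabinose, which resists both. Incubate with an uncapping GH3 xylosidase, such as CgGH3, at 2 μM for 24 h at 21 °C. A lack of response does not exclude a cap.

6. Total the peak areas only after assignment, since counting just the GH62-sensitive peaks risks understating arabinose. Include every confirmed arabinose-bearing fragment in its organ's total, whether or not GH62 cleaves it.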